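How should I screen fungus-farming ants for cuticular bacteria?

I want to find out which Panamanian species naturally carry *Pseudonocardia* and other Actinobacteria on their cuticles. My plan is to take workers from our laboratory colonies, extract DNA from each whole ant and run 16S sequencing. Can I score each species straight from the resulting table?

Best answer: No, because that table can mislead you twice. Captive ants can carry cuticular bacteria that wild workers lack. In *Mycetomoellerius zeteki*, these include *Amycolatopsis* and, on evidence from only a few workers, *Pseudonocardia*. Grinding whole ants also erases location, and nearly identical *Pseudonocardia* inhabit the gut in some species and the cuticle in others.

Collect foragers and newly emerged workers in the field. Dissect out their propleural (chest) plates and guts, and sequence these separately, with blanks and without culturing. Base your cuticular scores on those wild plates.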